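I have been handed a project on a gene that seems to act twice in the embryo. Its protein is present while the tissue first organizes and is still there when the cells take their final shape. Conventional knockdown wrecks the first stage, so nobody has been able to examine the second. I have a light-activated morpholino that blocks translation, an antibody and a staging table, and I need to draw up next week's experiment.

My instinct is to irradiate just beforehand, but stopping translation leaves existing protein working, so I could miss a real requirement. Depletion can take nearly a day. I will therefore start at event onset minus 22 hours. For zebrafish photoreceptors, which begin differentiating around 52 hours after fertilization, that means hour 30, and even hour 42 can be too late. Leftover protein should protect the earlier stage for a while. My protein's lifetime is unknown, so I will bracket that time and stain at event onset before believing any negative result.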